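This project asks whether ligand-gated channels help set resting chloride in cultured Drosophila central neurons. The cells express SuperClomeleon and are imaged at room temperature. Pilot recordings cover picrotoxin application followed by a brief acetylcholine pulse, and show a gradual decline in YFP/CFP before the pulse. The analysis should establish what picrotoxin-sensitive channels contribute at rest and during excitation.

The ratio falls when either chloride or acidity quenches YFP. Passive chloride tends toward external chloride multiplied by 10^(Vm/59), with membrane potential, Vm, in millivolts. Depolarizing by 10 mV lifts that target roughly 50%. If picrotoxin depolarizes these neurons, it could therefore load them through other channels. We will not assign the decline to pH merely because the drug is a blocker.

Steps 2 and 3 will carry the most weight.

1. We will obtain a steady ratio in tetrodotoxin and matched vehicle, then add picrotoxin and await a plateau. That change will be its own outcome, and the plateau will serve as the reference for acetylcholine responses.
2. We will repeat this in gluconate saline containing about 8 mM chloride. An abolished decline will count as evidence for influx, and a surviving one will suggest acidification or an optical artifact. A pH indicator will check both the drug and the saline change.
3. Current-clamp recordings will cover picrotoxin, acetylcholine and their combination. These will show whether the blocker depolarizes cells or alters excitation. If acetylcholine reaches an unchanged voltage, reduced excitation cannot account for a smaller signal.
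4. Gramicidin recordings will provide resting and chloride reversal potentials. We will infer passive entry only where Vm during treatment exceeds the reversal potential, which may not hold in immature or chloride-rich cells.
5. A one-minute exposure to 20 mM potassium will test whether depolarization mimics the drug. This is supporting evidence only, because potassium also weakens potassium-chloride extrusion.
6. We will tabulate resting level, peak and recovery individually, and compare additional blockers to allow for imperfect specificity.

We will report probable voltage-driven loading if the decline needs external chloride and accompanies depolarization. That causal link is not firmly established, and its size in fly cells is uncertain, so we will also apply picrotoxin with voltage held fixed.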